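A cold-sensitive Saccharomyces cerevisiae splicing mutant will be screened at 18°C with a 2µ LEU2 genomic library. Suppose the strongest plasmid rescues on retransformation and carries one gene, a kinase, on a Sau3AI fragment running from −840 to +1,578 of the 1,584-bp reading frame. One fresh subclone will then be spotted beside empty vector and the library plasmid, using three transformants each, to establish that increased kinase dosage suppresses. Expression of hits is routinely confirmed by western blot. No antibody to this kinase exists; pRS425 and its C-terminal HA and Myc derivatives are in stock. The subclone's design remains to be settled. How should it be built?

The subclone has to support a specific claim, that more of the normal kinase suppresses the splicing defect. Rescue on retransformation already excludes a chromosomal suppressor, and a single-gene insert leaves no neighbouring gene to take the credit. The 840 bp of upstream sequence is ample for most yeast promoters and evidently supports rescue, so it can be retained. The 2µ LEU2 backbone of pRS425 should give broadly comparable dosage, with three transformants covering ordinary copy-number variation.

The downstream boundary needs more thought. The fragment stops six base pairs short of the end of the reading frame, so it lacks the stop codon, the last residue or so, and the terminator. Translation must continue into vector sequence until it meets a stop. The library plasmid therefore differs from the chromosomal gene in both copy number and protein product. Such a small truncation is often harmless, but an altered tail can disrupt a localization signal, a degradation signal or a regulatory contact. Suppression might then reflect a deregulated or interfering kinase.

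Copying the insert exactly would leave that possibility untested. The HA and Myc vectors are attractive because they allow the customary western blot, but either would again replace the free native C terminus with a foreign extension. Rescue by both plasmids could then reflect the same disturbance, while failure could be blamed on the tag. A blot would resolve neither ambiguity, and rescue by an untagged gene needs no blot to be interpretable.

The subclone should therefore be amplified from wild-type genomic DNA, running from −840 through the complete reading frame, its own stop codon and about 300 bp of downstream sequence. It should go untagged into pRS425 and be sequence-verified, with the western omitted. Growth at 18°C comparable to that given by the library plasmid, the likelier outcome, would establish dosage suppression. Rescue by the library plasmid alone would point instead towards its altered end.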